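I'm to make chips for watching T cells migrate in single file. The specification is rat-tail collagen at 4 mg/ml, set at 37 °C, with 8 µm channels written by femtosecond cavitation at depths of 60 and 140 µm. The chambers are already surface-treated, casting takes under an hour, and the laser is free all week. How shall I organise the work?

It would all fit into one morning, but then I'd be inflating holes in something barely formed and expecting them to outlast the gas. An immature network can simply close up again, probably because too few crosslinks have formed to hold the new shape.

With this collagen, that is what writing straight after gelation does. I could photograph a row of lingering bubbles, call them channels, and later decide that the T cells won't enter confined spaces when there are no spaces to enter.

So the gel needs to age first. I'll cast on Monday, with spares, keep everything hydrated, and write about 24 hours later. A shorter wait might do, but that isn't established. On Tuesday I'll calibrate the dose at both depths in the spares, write the chips, and allow up to two hours for the bubbles to go. Cells go in only after I've seen open lumens by reflectance and passed 0.5 µm beads through them.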